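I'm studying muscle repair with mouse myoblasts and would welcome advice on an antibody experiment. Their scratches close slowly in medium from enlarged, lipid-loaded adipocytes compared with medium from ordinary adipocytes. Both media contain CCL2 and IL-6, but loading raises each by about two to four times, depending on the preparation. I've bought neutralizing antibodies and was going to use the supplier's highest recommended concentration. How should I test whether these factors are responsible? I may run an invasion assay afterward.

Build the experiment around a fine antibody titration in both media. Your myoblasts may benefit from normal amounts of these factors even while an excess holds them back. If so, the supplier's top dose would deprive them of useful signal, and continued slow closure would look like evidence against your idea. Your target is the level found in ordinary adipocyte medium.

First, estimate the surplus fraction of each factor as 1 − ordinary/loaded. For your preparations, that is one half to three quarters. Use this untested estimate only to rank batches, since it does not specify an antibody concentration.

Next, set up scratches with anti-CCL2, anti-IL-6 and both together at 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL. Move the series if potency or cytokine load calls for it, but keep the steps twofold or smaller. The mixture may work at less of each antibody. Give ordinary medium every dose too, because those wells reveal when blockade starts to do harm. Match isotype to total IgG in both media, and include serum as a positive control.

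Then convert percentage closure into rescue: (loaded with antibody − loaded with isotype)/(ordinary with isotype − loaded with isotype). Keep that isotype reference, since a control slowed by antibody is misleadingly easy to match.

Pick the lowest dose that brings rescue close to 1 without slowing the ordinary wells. Verify it and the adjacent doses on new preparations, retitrating if their cytokine levels differ. Losing rescue at higher doses, with slowed controls and no isotype effect, suggests that you have removed too much. If you see only slowed controls, explore lower and intermediate doses.

This reasoning comes from sparse evidence in another cell type, so check it by spiking ordinary medium with graded recombinant factors. Titrate invasion separately, as it may respond in the opposite direction.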